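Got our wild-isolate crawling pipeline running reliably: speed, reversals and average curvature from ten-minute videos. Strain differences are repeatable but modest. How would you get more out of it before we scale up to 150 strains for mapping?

I'd get more traits out of the videos you already have, then choose among them by heritability. Ten-minute averages blur together how a worm moves and how long it spends in each behaviour, and strains can differ much more in those parts than in the mean. Modest differences can map perfectly well if they're repeatable.

Split tracks into forward runs, reversals, turns and pauses. Measure speed within runs, bout durations, reversal length and how often reversals end in an omega turn. Replace average curvature with wave amplitude, frequency and wavelength, keeping head and body separate. On food, add the fraction of time roaming, although that benefits from recordings of 30 minutes or more. Keep the videos and midlines so you can add traits later.

Within forward runs, also separate undulation from turning, since they tend to change in opposite directions and can cancel in average curvature. Run principal component analysis on a reference strain's signed segment angles, including turns, and use those components (eigenworms) for every strain. Reconstruct undulation from the first two, take the remainder as turning, and sum each mode's absolute angles per frame. Check that this suits your isolates: undulation should show regular travelling waves, and turning should rise with path curvature.

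Then run about 12 to 20 genetically diverse strains on three separate days, with three or four plates each. Estimate strain, day and plate variance, and take forward five to ten heritable traits that aren't strongly correlated. Check them against body length so that you don't just map size. If baseline differences remain small, add a challenge at the end of the recording. A tap or blue light pulse is easy to automate, while removal from food is better if you care about foraging.

For the full panel, independent days will usually buy more than extra worms per plate. Randomise strains across days, with two or three reference strains in every session, and standardise age, lawn, temperature and settling time. Grow everything for at least three generations without starvation. Wild isolates tend to clump, border and burrow, so use few worms per plate and check tracking losses by strain.

Assuming this is C. elegans, choose distinct, already sequenced isotypes from CaeNDR, and leave N2 out of the mapping because its laboratory npr-1 allele strongly affects these behaviours. With 150 strains you'll mainly detect common variants of fairly large effect. If nothing maps, cross the extreme strains and use recombinant inbred lines.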